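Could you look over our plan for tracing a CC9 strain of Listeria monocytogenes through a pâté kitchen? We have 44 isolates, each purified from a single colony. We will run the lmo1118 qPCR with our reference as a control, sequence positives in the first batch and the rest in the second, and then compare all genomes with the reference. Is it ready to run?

You are sorting by a single recognition site, and any variant lacking that site will look like something else. In gene trapping, for instance, unexpected splicing can remove a primer's target, so a transcript goes unfound although its reporter still glows.

Your marker has that weakness, since lmo1118 can be absent from very close relatives of a reference that amplifies. But a match is lost only if a negative result removes the isolate from the investigation. Yours merely moves it to the second batch. With all 44 sequenced, assays to assign negatives to other clonal complexes would add nothing.

So yes, run it as written, and call matches by genome-wide distance once both batches are in.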